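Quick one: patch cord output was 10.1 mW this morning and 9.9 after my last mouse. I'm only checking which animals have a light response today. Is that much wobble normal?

Yes, that's normal. A 2% change is within what you'd expect from source drift or repositioning the fiber at the meter, and it won't affect which animals show a light response. Note it as about 10 mW and carry on.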